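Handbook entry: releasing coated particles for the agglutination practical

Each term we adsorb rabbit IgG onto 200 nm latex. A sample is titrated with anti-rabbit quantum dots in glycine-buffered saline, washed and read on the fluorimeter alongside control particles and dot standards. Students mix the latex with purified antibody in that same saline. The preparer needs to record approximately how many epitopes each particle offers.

Use the buffer measurement as it stands. Such counts mislead when particles will work in concentrated serum or plasma, where loosely associated proteins appear to screen the coating and labelling can fall to a fifth or less. This latex meets purified antibody in the saline used for testing, so that screening layer has no source.

1. Subtract the reading from particles coated with an unrelated protein, because dots can stick nonspecifically.
2. Confirm that the titration levels off, because a shortage of probe would underestimate the available sites.
3. Convert plateau fluorescence into dot concentration with standards from the same batch, since brightness varies between batches.
4. Divide by the particle concentration measured after washing, since some latex is lost along the way. At about one antibody per dot, this ratio estimates accessible epitopes per particle.
5. Record the value as an approximate average in glycine-buffered saline, so that later users know where it applies. Release the batch if it meets the usual specification.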